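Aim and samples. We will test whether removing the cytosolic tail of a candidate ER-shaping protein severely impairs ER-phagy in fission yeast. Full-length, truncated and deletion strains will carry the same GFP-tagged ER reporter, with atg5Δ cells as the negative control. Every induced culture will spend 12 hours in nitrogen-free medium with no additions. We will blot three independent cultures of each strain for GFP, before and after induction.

The usual first choice is to compare free GFP fractions, and that is appropriate here. Cleavage becomes unsafe for ranking DTT against starvation, because DTT may change digestion or delivery after cargo has been captured. Our cultures are all induced by starvation alone, and cleavage detects severe defects between genotypes within that treatment. For each lane, we will divide free GFP by the sum of free GFP and intact reporter, then average across replicates. We will call the truncation severely defective if its value stays near the atg5Δ control while the full-length strain shows clear induction.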